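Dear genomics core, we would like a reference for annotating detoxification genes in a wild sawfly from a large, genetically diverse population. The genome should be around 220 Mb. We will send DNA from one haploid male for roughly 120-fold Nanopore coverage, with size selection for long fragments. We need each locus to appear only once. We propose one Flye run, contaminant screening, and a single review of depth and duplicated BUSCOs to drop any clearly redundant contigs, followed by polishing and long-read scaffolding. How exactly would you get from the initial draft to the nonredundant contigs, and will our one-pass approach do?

The usual source of redundancy in a wild insect assembly is divergent alleles assembling separately, and your population's diversity would normally make that a concern. A haploid male carries only one haplotype, however, and any tissues that have doubled their DNA contain copies of that same haplotype. Diploid males can occur in sawflies, but they should be rare in a large, diverse population and would show up in your depth and BUSCO review.

The opposite danger is removing real genes. Cytochrome P450s, glutathione transferases and esterases often occur in tandem arrays, and automated haplotig purging can mistake recent paralogues for alleles. With no second haplotype to remove, I would skip it. Collapse of nearly identical copies remains possible, but long reads at 120-fold coverage make that a modest risk.

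In practice, I would run Flye in the mode matching your read quality, using the longest 50-fold or so for the initial assembly step. I would then map all reads back and remove contaminants using taxonomic matches, GC content and depth together, setting the mitochondrial genome aside. Next I would run BUSCO with the Hymenoptera set, expecting one main depth peak and very little duplication.

For the single review, I would align contigs with low depth or duplicated BUSCOs against the rest of the assembly. I would drop one only if it is almost wholly contained in a larger contig at near identity and has no independent read support. Copies with normal depth and distinct flanks, supported by spanning reads, should stay, since they are probably real duplications. The retained contigs then go to polishing and scaffolding.

I expect very little will need removing, and I am confident that your one-pass approach will do. Please go ahead as proposed.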